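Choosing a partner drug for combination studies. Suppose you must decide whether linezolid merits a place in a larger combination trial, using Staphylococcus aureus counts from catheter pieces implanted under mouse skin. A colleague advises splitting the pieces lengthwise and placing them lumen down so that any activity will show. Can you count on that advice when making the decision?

Not without a comparison. Vancomycin can reduce counts on split pieces despite failing on intact ones, but splitting has not been shown to cause the difference.

1. Split half before inoculation and implant them lumen down, with intact pieces in every mouse, because intact pieces alone may hide activity.
2. Compare each form's log10 reduction from vehicle, and repeat, because runs vary.
3. If neither responds, check dose, susceptibility and tolerance before dropping linezolid.
4. If it works, advance it, using intact pieces when responses match and split pieces when those respond clearly better.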